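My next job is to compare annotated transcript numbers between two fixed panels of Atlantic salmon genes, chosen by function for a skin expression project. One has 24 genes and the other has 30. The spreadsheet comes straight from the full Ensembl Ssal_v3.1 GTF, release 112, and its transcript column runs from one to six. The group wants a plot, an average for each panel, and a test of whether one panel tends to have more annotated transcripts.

This is the annotation whose counts end at ten, so I should think about whether that touches the job. The trouble comes when a comparison includes genes listed with ten. Those entries mean "at least ten", and averaging them as exact can understate a group. I would then want an open-ended top bin and the proportion of each panel inside it.

The largest value here is six, and it comes from the full file. A ceiling of ten cannot have cut a count down to six or fewer. Even if a cap is at work, its effect on a mean is the fraction of genes at the cap times their average number of omitted isoforms, and that fraction is zero in both panels. The panels were picked by function, so nobody produced this range by discarding high counts.

That leaves a routine comparison.

1. I will use one row per gene, with its number of distinct transcript identifiers, and retain all 54 genes.
2. I will plot the proportion of each panel at each count from one to six, since the panels differ in size. The last bin will simply be "6".
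3. I will calculate each panel's mean and median, and the difference between the means.
4. I will run a two-sided Wilcoxon rank-sum test, using a version that handles ties, because many genes will share a count.
5. I will give the assembly and release in the caption and call the quantity "annotated transcripts per gene". That is what the group asked about, and it makes no claim about everything these genes produce in skin.

There are no genes at the ceiling to pool or to leave out in a second run. I will use the counts as listed and report the ordinary means and test.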